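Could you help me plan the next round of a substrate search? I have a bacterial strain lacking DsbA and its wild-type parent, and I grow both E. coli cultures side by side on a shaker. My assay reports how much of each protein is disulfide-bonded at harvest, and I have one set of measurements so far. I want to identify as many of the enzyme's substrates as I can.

Grow both strains in screw-cap tubes filled completely and sealed, keeping a shaken pair for comparison. On the shaker, certain substrates become oxidized even without DsbA, so further replicates there could keep missing them. Use a light inoculum, harvest during growth, and transfer into cold trichloroacetic acid the moment each cap comes off. Within each condition, look for proteins consistently less oxidized in the mutant. This approach is only lightly tested, so make sure mutant OmpA is far more reduced in tubes than in flasks. Proteins identified only in tubes may manage without DsbA in air.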